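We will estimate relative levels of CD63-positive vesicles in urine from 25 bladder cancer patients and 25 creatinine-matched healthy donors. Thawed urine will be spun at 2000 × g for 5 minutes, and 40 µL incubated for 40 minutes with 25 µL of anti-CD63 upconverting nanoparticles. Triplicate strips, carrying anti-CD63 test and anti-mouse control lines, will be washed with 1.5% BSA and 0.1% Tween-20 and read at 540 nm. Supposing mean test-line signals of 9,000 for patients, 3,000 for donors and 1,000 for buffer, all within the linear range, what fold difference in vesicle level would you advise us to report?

Let's start with the background. Buffer contributes 1,000, leaving 8,000 for patients and 2,000 for donors, so the raw threefold ratio understates the difference.

Could soluble material be making those signals? We need something that bridges two anti-CD63 antibodies. A vesicle with many CD63 copies does that readily, whereas a soluble monomer generally cannot. Nonspecific sticking is possible, but urine protein at roughly 0.05 to 1 mg/mL is followed by a detergent wash containing 15 mg/mL BSA. To erase the difference, sticking would have to add 6,000 units selectively in patients, six times the whole buffer signal. That is unlikely, and vesicle-depleted urine would readily confirm it.

Could we run out of label or capture sites? At a rough 10⁹ to 10¹⁰ vesicles per mL, we load 40 to 400 million, against perhaps 10¹¹ or more antibodies on the line. We don't know the nanoparticle count, but the stated linearity argues against saturation of either.

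We should report (9,000 − 1,000)/(3,000 − 1,000), or about fourfold higher CD63-positive vesicle levels in patients. We should describe this as a relative, background-corrected immunoassay estimate, since vesicle size and CD63 density also influence the signal.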